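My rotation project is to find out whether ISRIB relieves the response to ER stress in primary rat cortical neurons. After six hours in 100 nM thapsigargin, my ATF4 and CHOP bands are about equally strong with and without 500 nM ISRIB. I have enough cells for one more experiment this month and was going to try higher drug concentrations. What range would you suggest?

Stay at 500 nM and spend those cells on measuring protein synthesis. In cortical neurons under this stress, ISRIB can bring back some translation while ATF4 and CHOP remain high, so titrating against those bands could hide an effect you already have.

Set up vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414. Five hours in, pulse for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, keeping one cycloheximide well as a control. Attach a fluorophore by click chemistry and stain for MAP2 and ATF4. For both translation and nuclear ATF4 in MAP2-positive cells, calculate (stressor − stressor with drug)/(stressor − vehicle).

Expect both drugs to reverse translational repression partly, but only the PERK inhibitor GSK2606414 to remove most neuronal ATF4. ISRIB should still suppress ATF4 in MAP2-negative cells and in a parallel HEK293 dish, which checks your stock.

Treat this as a prediction to test, since support is slim and other groups' findings vary. Your paired measurements will show whether it applies.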